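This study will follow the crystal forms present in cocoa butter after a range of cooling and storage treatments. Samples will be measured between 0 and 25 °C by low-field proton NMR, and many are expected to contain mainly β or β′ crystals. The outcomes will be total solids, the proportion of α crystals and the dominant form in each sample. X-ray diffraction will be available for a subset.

The natural first choice is to fit the free induction decay (FID) with a Gaussian for α, a liquid term and one damped sinc fixed at 0.2 µs⁻¹ for β/β′. In β/β′-rich cocoa butter, that model assigns roughly a fifth of the signal to α that diffraction does not show. Near one-third solids, it can misidentify the dominant form. We will therefore estimate crystal forms with restricted distributions, which remove most of this excess.

**Acquisition.** Each measurement will comprise about 100 µs of FID and then a CPMG echo train spanning the liquid decay.

**Model.** The complete decay will be fitted with only the non-negative amplitudes of these functions left free:

- The α class will contain exp[−½(t/T)²] at 20 linearly spaced T values from 11 to 13 µs.
- The β/β′ class will contain exp[−½(Bt)²]·sin(At)/(At) at 40 linearly spaced A values from 0.145 to 0.190 µs⁻¹.
- Three sets of exp(−t/T), each with 100 logarithmically spaced T values, will represent additional β/β′ (17–45 µs), semisolid (50 µs–2 ms) and liquid (2 ms–1.2 s).

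We will optimise B on our own decays, starting near 0.06 µs⁻¹, and fix it before the final analysis.

**Outcomes.** Each fraction will be the summed amplitude of its class divided by the total, with the two β/β′ sets pooled. Total solids may come from the three-term fit, since the models agree on that sum within about 2 points.

**Limits.** The benefit is established only for one cocoa butter at 0–25 °C on one 23 MHz instrument. It does not extend to α-rich samples, where both models assign about a fifth of the signal to β/β′ even if diffraction shows only α. We will report all form fractions as semi-quantitative and reserve diffraction for the samples on which our conclusions depend.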